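Search enough places where nothing is happening, and your errors will supply something to report.

Wildlife surveyors occasionally judge old droppings fresh, or place a distant call inside their plot. Over many visits, empty plots acquire residents on paper, and the species seems more widespread than it is.

Virus sequenced from a mosquito's artificial bloodmeal can carry scattered false mutations, probably from oxidation in blood. They pass quality filters, and controls that never touched blood cannot exclude them. In both cases, the error rate needs measuring where the false finds arise.

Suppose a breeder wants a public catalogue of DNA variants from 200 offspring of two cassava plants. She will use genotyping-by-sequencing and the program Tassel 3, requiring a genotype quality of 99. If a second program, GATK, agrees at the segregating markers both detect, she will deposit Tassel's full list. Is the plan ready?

Not yet, because it checks only real variation, while errors accumulate in the much larger invariant background. Those positions are her empty plots, and the shared markers, like blood-free controls, miss the trouble. Her catalogue would gain fictitious rare variants.

Though the evidence is narrow, Tassel 3 at quality 99 can yield roughly thirty times more spurious variants than GATK at 20. She should assign all sites to inheritance classes by heterozygosity and allele frequency, then compare errors within each. Wherever fewer than 20% of plants are heterozygous, she should count every call carrying the rarer allele as wrong.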